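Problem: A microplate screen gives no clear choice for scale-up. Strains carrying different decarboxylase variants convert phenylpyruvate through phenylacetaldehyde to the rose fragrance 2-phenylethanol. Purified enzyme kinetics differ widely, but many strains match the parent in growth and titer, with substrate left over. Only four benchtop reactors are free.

Action: Reserve a reactor for the slowest variant that maintains normal growth and plate titer, even if it leaves more substrate. Identify it using kcat/Km and v = kcat × S/(Km + S) across likely substrate concentrations. Also run the parent, the best plate producer, and one covering the largest untested activity range.

Reason: Higher reactor flux can let fast enzymes accumulate damaging aldehyde, which itself leaves substrate unconverted. Choosing only for speed can miss a much slower winner.

Check: This benefit is not well established, so compare growth and conversion over time and confirm by repetition.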